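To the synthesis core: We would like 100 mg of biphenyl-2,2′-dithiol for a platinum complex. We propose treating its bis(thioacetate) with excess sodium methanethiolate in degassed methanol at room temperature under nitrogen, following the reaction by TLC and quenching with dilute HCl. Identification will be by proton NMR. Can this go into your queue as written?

Thiolate with a 2,2′-sulfur-substituted biaryl made me pause, because a reagent pushed hard can find a second target. Maleimide dye left too long with protein, for instance, labels amines although it is meant for cysteine. Similarly, tert-butylthiolate in DMF at 160 °C can take a bis(methylthio) compound of this family to the dibenzothiophene, making a sulfur count and a look for downfield bay protons essential.

That outcome requires breaking an aryl–sulfur bond. You are cleaving thioesters at room temperature, a textbook acyl transfer that occurs at the carbonyl and leaves those bonds intact.

We will run it as written, confirm that the acetyl singlet has given way to an SH signal, and deliver the dithiol under nitrogen.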